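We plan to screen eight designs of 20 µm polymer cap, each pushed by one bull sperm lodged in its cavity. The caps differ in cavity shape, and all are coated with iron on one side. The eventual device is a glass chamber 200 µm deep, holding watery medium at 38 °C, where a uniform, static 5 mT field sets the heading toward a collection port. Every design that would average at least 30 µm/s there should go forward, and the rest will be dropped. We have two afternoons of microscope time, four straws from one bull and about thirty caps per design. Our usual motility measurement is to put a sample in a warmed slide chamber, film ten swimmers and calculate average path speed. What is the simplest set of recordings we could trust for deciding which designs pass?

My first thought is to film ten swimmers per design as usual, but would that speed carry over to the device? Motility chambers are often only 10 to 20 µm deep, which would pinch a 20 µm cap. Even in a roomier slide, wall drag could affect each design differently, and an absolute cutoff leaves no way for bias to cancel.

Should I film at mid-depth, then? Sperm gather at surfaces and iron-coated caps will probably sink, so I want the real depth and glass, with caps filmed wherever they settle.

Could I omit the magnet? A uniform field does not pull, but its torque could restrain wobble or rolling and change propulsion. It also aligns the iron rather than the sperm, so a cavity that holds its sperm askew could give a fast swimmer going off course. I therefore need the field on, and progress toward the port rather than path speed.

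Thawed sperm also fade, and straws vary, so giving each design its own time slot or straw could disguise handling as design. Ten swimmers may be too few as well. If the standard deviation were 10 µm/s, the standard error would be 10/√10, or about 3 µm/s, which only settles clear cases.

I would make one kind of recording, in a 200 µm glass chamber with the device medium at 38 °C, no flow and the uniform 5 mT field. I would thaw two straws each afternoon and film seven or eight caps per design from each, for about ten seconds apiece. A design passes if its mean displacement toward the port per second reaches 30 µm.

My two precautions are to balance the design order across straws and to count every sperm-loaded cap, including stalled ones. I expect speeds below free-sperm values, and I am fairly confident of clear passes and failures for this bull, but not of calls within a few µm/s of the cutoff.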